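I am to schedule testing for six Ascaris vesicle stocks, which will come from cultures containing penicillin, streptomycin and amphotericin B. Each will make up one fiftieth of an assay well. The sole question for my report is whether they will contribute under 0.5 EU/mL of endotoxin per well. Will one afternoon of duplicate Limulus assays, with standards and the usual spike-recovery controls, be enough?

One narrow detector is supplying a total, which makes me pause, since forms that it recognises poorly drop out of the sum. A fluorescent dye underestimates sugar-modified phage DNA, for instance, probably because the sugars interfere. With worm cultures, a low endotoxin reading can conceal mycoplasma, which survives these drugs and travels with vesicles.

But that error requires the quantity wanted to be broader than the quantity detected. I am reporting endotoxin itself, which is what the Limulus assay measures. Mycoplasma has none, so missing it takes nothing from my total.

I'll book the afternoon, run the duplicates and divide each stock concentration by fifty. With valid controls, any stock below 25 EU/mL meets the limit.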